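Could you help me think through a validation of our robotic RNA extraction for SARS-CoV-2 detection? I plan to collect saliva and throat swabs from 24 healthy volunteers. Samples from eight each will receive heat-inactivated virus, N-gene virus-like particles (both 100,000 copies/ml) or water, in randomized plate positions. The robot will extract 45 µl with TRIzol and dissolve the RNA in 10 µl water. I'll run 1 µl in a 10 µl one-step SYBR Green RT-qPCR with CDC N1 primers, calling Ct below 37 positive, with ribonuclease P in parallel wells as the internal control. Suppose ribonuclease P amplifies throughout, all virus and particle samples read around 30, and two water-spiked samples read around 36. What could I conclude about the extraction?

You could conclude that the robot recovers amplifiable viral RNA from both specimen types at 100,000 copies/ml. You could not yet conclude that it does so without cross-contamination, because two of your negatives are positive by your own rule.

The spiked samples behave about as they should. Each 45 µl contains 4,500 copies, so complete recovery would put 450 in a reaction. A Ct near 30 is reasonable for a few hundred copies, although you would need a standard curve to calculate recovery. Ribonuclease P shows that human nucleic acid came through in every sample, but says nothing about what amplified in the N1 wells.

The signals at 36 have two likely explanations. SYBR Green reports any double-stranded DNA, so primer dimers or off-target products can appear this late even after a perfectly clean extraction. However, six cycles also corresponds to roughly 60-fold less template, or a few copies per reaction, which is what transferring just under 1 µl of a spiked specimen would give. That would matter, since patient specimens can contain thousands of times more virus than your spikes. Contamination during PCR setup is also possible, as is, less probably, an unnoticed infection in a volunteer.

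The Ct values alone cannot separate these causes. Compare the melt curves of those two wells with the positives, and retest their RNA in several replicates with the N1 probe assay, alongside no-template controls. A different melt peak and no probe signal would point to a SYBR artifact. If the product is real N1 and the no-template controls are clean, re-extract unspiked portions of those specimens and run a checkerboard of strong positives and blanks through the robot. Resolve this before calling the extraction validated, and don't simply lower the cutoff to exclude the two wells.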